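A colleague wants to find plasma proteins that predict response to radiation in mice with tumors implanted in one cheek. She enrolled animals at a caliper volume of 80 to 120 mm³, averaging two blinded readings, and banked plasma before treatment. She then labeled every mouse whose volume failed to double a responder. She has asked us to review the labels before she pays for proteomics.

Hold the proteomics and replace those labels. Calipers include cheek muscle, so her starting readings can represent almost no tumor, however carefully duplicated and blinded. Her responders may include failed implants and growing tumors whose inflated baselines hid a doubling.

She should enroll a new cohort by CT, registering each head to its mirror image and subtracting the healthy side. Response should come from imaged volumes alone, with baselines well above the detection floor and rescan error. Without imaging, she should randomize on a fixed day and relate proteins to later absolute volumes in irradiated and control arms.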